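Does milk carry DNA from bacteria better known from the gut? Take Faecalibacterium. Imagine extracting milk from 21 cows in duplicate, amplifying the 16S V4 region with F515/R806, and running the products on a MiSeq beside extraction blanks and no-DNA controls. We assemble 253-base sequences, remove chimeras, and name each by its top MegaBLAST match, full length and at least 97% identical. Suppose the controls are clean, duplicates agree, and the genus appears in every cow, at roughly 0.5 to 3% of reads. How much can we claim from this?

Our identification rests on just 253 bases, and Faecalibacterium has many relatives among the Ruminococcaceae, so we should consider whether one of them could be taking its name. A 97% threshold allows at most seven mismatches. To mislead us, a relative would have to fall within that distance and also match Faecalibacterium better than it matches any reference from its own genus. V4 often fails to separate species, but it distinguishes this genus well: even close neighbours such as Subdoligranulum generally differ by more than our threshold allows, and they have their own references. An occasional borderline read would not account for 0.5 to 3% of the sequences in every cow.

With clean blanks and agreeing duplicates, we can claim that milk samples from all 21 cows contain Faecalibacterium DNA, as a small but consistent share of the amplified bacterial sequences. The claim concerns DNA at the genus level, leaving open whether the cells were alive and how they reached the milk. Milk from these cows does carry DNA from a characteristic gut bacterium.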